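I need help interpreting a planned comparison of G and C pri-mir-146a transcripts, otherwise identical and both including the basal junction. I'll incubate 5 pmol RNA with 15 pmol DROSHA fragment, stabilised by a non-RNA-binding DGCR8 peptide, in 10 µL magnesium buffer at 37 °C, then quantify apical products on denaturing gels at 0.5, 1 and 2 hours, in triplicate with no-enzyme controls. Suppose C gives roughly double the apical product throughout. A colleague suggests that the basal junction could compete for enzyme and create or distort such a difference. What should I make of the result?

The first question is whether the basal junction could deprive one variant of enzyme. The reaction contains 0.5 µM RNA and 1.5 µM DROSHA, so even complete occupation of every basal junction would leave about 1 µM enzyme. A partly inactive preparation would narrow that margin, but both transcripts carry the same junction and receive the same enzyme. Sequestration would have to leave roughly twice as much enzyme available to C, which is unlikely. The DGCR8 peptide does not bind RNA, so it adds no allele preference of its own.

Competition for substrate cancels less automatically. Each transcript can be engaged in either orientation, and basal cleavage removes it from the starting pool. If C weakened basal processing, more RNA would remain for apical cleavage even with an unchanged apical rate. However, this effect starts small and grows as substrate is consumed. To produce a steady twofold difference from 30 minutes onwards, it would essentially require both reactions to be near completion by the first sample. If apical product is still accumulating, depletion is a poor explanation. The uncut and basal-product bands on the planned gels will show how much has occurred.

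Mutually exclusive binding could also link the two orientations, but the substitution lies within the stem and leaves the basal junction itself unchanged. Any resulting shift between orientations would still be an effect of the allele, since nothing else differs between the substrates.

The result should therefore be read as a real allele effect: C gives about twice as much apical cleavage by DROSHA as G under these conditions, most likely because it makes the apical orientation more favourable. The basal junction is unlikely to have manufactured the difference, and the comparison can proceed as planned. The figure describes product yield on the intact substrate, and need not equal the ratio of intrinsic rate constants or the effect with full Microprocessor.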